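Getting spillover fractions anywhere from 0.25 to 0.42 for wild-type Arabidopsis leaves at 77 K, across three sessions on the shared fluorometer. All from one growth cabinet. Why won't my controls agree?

My best bet is differences in setup between sessions, especially on a shared instrument. Plot the values by day. Clustering points to settings or that day's handling, while similar scatter within each day points to individual leaves or mounting.

For day-to-day shifts, compare excitation and detection wavelengths, slits, filters and gains in the saved files. Gain cancels in Fv/Fm, but dark offsets, stray light and detector saturation don't. Use your own saved method and subtract a frozen blank each session. PSII's long emission tail inflates apparent spillover, probably least near 750 nm and more on either side, so measure Fv/Fm from 730 to 780 nm once and keep your far-red channel at the minimum.

Next, suspect light reaching the frozen leaf. At 77 K, even dim light closes PSII centres cumulatively, raising Fo. Red-channel Fv/Fm should be near 0.8, so distrust traces below about 0.75, and freeze and mount in darkness.

The leaves themselves may also differ. Recent light changes how excitation is shared between photosystems, and thickness, chlorophyll content and frost change the optics. Take the same leaf position at the same hour, dark-adapt for 30 minutes, blot dry and always measure the upper surface in a fixed holder.

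Next time, run six discs from matched leaves of one plant to measure your technical scatter. Freeze extras, store them dark in liquid nitrogen and run three per session as a reference. If day effects persist, express each genotype relative to wild type from the same session.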